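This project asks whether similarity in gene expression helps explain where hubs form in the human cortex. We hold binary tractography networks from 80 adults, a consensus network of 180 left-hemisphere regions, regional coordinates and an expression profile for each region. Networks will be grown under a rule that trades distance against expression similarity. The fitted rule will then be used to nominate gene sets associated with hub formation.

The natural first step is to accept whichever parameters minimize max(KS), the greatest discrepancy among the cumulative distributions of degree, clustering, betweenness and edge length. However, that score responds more to misplaced short edges, through clustering, than to misplaced long edges, which do more to relocate hubs. Gene nomination will therefore wait for five checks, of which the second carries most weight.

1. We will calibrate the score by progressively swapping consensus edges for absent ones of similar length, moving each only once. Shortest-first, longest-first and random orders will each be averaged over 30 runs, recording all four KS components and the nodal degree correlation.

2. We will measure placement directly. Every candidate will receive a degree rank correlation with the consensus. For edges below 30 mm, from 30 to 90 mm and above 90 mm, we will report recovery (shared edges divided by empirical edges) and the false fraction of generated edges. Pooled recovery could conceal nearly complete failure at long range.

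3. We will also fit a distance-only rule and a rule using similarity between spatially smoothed random maps. If these score equally well, the fit gives no specific support to gene expression.

4. We will compare participants pairwise at matched parcellation and density. The model must reach their range for both max(KS) and degree correlation.

5. Within 10 mm distance windows, we will compare how often the rule's most probable quarter of edges exist with that window's connection density, concentrating beyond 60 mm. Chance performance will lead us to revise the rule, because rescoring its samples is unlikely to restore hubs.

Conclusions will be restricted to binary cortical networks. Evidence for the rewiring asymmetry is narrow, so its magnitude will be taken from our own calibration.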